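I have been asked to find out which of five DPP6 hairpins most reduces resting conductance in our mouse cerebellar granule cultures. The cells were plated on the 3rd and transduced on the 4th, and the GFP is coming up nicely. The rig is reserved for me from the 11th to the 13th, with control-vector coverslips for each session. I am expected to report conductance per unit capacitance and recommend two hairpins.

That booking falls on days 8–10 in vitro, when these neurons are still changing electrically. The DPP6 effect is much larger once they settle at about two weeks, so I could wrongly reject a good hairpin. My controls and normalisation cannot recover an undeveloped effect. I'll rebook for the 17th to the 21st, days 14–18, and keep the coverslips fed. Since the timing evidence is only qualitative, I'll confirm that controls fire repetitively, with steady resting potential and input resistance across days. Then I'll compare G = ΔI/ΔV, interleaving the hairpins.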